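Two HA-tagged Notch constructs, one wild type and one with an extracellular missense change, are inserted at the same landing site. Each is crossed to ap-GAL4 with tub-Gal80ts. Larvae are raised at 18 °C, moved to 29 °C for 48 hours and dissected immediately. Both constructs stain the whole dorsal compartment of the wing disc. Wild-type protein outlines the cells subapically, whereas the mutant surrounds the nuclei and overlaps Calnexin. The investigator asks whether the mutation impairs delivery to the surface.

**Question 1. When would perinuclear staining say little about a defect?**

It would say little just after a release from Gal80ts lasting about two hours. At that stage, expression can be confined to scattered single cells, and even normal Notch is still in the endoplasmic reticulum (ER). A chase at 18 °C is then needed to see whether it moves on.

**Question 2. Does that concern apply to these discs?**

No, because induction lasted 48 hours, while normal Notch reaches the surface within a few hours. The fully labelled compartment and the wild-type outlines confirm that there was ample time. The ordinary reading stands: the mutant accumulates in the ER, and its delivery is probably impaired.

**Question 3. How should the comparison be completed?**

Image several discs of each genotype through the full cell height with identical settings, subtracting background measured in the ventral compartment. Compare subapical signal with Calnexin-associated signal, treating each disc as one replicate. Report ER accumulation, while allowing that a small amount of mutant protein may still reach the surface.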